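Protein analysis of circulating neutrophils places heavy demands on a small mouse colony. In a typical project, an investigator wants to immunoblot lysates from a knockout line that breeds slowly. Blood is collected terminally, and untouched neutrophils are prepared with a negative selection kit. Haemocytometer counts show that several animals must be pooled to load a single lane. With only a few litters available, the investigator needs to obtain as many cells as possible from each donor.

Deplete the donors' platelets before collecting any blood. A usual starting regimen, subject to ethical approval, is about 2 µg/g of intravenous anti-GPIbα, given several hours to one day earlier. Verify a fall exceeding 90% with an independent marker such as CD41. Treated mice bleed easily and need careful handling. Lines expressing human FcγRIIA require close monitoring, as some antiplatelet antibodies cause shock or thrombosis in them.

The reason for intervening so early is that mouse neutrophils frequently bear adherent platelets, which appear to carry them into the discarded fraction. Low-speed centrifugation separates only unattached platelets and cannot prevent this.

Yield may improve two- to threefold, although support for that figure is limited. Test it locally alongside an isotype antibody, recording both yield (purified neutrophils per mL of blood) and recovery (purified neutrophils divided by starting neutrophils). Only the latter separates reduced loss from a higher circulating count. Retain the treatment if recovery improves with purity, viability and activation markers unchanged. It is unsuitable when the same animals must also provide platelets, and unnecessary when aggregates are scarce.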